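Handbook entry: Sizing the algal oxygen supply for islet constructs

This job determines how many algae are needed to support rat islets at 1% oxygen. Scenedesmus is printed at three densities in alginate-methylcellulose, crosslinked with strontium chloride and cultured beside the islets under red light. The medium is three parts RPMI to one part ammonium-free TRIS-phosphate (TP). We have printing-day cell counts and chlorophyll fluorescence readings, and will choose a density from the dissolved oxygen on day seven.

Constructs usually go straight from crosslinker into culture medium, but that can kill Scenedesmus over several days despite a normal initial appearance. You would then be choosing a density from dying algae.

1. Drain the 70 mM SrCl₂ after ten minutes, when the gel has set.
2. Immediately submerge the constructs in TP for five minutes, which prevents the delayed death. Time it, because a quick rinse helps little.
3. Only then add the blend, whose TP content does not itself protect them.
4. Confirm greening and photosynthetic yield against TP-grown controls on days four and seven, so that your choice rests on living algae.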